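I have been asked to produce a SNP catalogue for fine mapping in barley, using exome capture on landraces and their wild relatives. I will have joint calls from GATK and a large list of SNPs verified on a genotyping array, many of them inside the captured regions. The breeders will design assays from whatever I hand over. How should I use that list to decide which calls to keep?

Most people would train variant quality score recalibration on the whole list. But verified markers can be badly called in my reads. In tomato, hard-filtering them first and slightly raising the prior brings disputed SNPs closer to a deep, hard-filtered benchmark. Barley capture needs its own test.

I'll drop markers with QD < 2, FS > 60, MQ < 40 or SOR > 3 in my calls, train on the rest at a 95% prior, and recalibrate the raw callset. I'll also run the uncleaned list at identical settings, and hand over the cleaned result if that run's extra SNPs are few or noisier.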